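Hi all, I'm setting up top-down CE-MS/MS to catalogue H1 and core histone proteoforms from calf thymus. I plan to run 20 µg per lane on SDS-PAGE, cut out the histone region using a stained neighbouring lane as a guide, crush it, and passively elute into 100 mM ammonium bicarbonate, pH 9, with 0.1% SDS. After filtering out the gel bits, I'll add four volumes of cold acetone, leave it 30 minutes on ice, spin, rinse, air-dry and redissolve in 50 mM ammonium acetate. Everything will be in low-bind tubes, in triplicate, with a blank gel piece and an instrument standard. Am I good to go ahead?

Your histones will pass through a gel, alkaline SDS and acetone, while the instrument standard will meet none of them. The blank gel piece does follow that route and will reveal contaminants, but it contains no protein to lose, modify or carry detergent. Both controls could therefore look perfect while the catalogue is distorted, and triplicates would reproduce the distortion.

Some worries are already covered. Cutting from an unstained lane avoids fixation and dye, low-bind tubes limit adsorption, and 100 mM ammonium bicarbonate supplies the salt that helps acetone precipitate protein. H1 migrates well above the core histones, but the guide lane will show both. The harder step is the pellet. Histones are very basic and bind dodecyl sulfate strongly, so some may stay with them through precipitation and one rinse. The dried material may then dissolve poorly in near-neutral ammonium acetate, and residual detergent can disturb CE and suppress electrospray. Lysine-rich H1 and the more hydrophobic, aggregation-prone core histones need not be recovered equally, so a whole family could be depleted while the remaining spectra look respectable.

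The same route can also add apparent proteoforms. Electrophoresis can cause oxidation and acrylamide adducts, and prolonged elution at pH 9 favours deamidation. Intact mass measurement will register these, and only a comparison with the same histones before processing will show which arose at the bench.

Hold the triplicates until you have taken one lane through the whole procedure and compared it by CE-MS with an equivalent amount of starting histones, simply desalted into the same buffer. If H1 and all four core families appear in similar proportions without substantial new mass shifts, go ahead unchanged. If families are depleted or detergent adducts appear, switch to methanol-chloroform-water cleanup with redissolution in dilute acetic acid, and confirm recovery the same way. Exclude from the catalogue any mass shifts that the processing evidently created.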